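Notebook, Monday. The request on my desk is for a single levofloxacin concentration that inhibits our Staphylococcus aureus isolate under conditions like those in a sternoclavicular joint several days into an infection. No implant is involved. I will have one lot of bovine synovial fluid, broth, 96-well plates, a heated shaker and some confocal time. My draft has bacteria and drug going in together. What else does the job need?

S. aureus changes form within hours in shaken synovial fluid, passing from microscopic aggregates to clumps visible by eye. An infected joint can carry both, and my draft would dose before either existed. That matters because the minimum inhibitory concentration (MIC) in bovine fluid can be about 4–30 times the broth figure, and waiting six hours typically multiplies it several times again.

Not every lab sees the same pattern, so I need to watch this isolate in this lot. I'll shake it at 200 rpm and 37°C, look every hour, and image with the stain SYTO 9 at 2, 6 and 9 hours and the following morning. If it never aggregates, a plain comparison of fluid and broth is enough.

Otherwise, those images will give me one dosing time for each size. I'll disperse and count spare wells to match loads, add levofloxacin to intact cultures and read MICs 24 hours later. Controls in broth and fluid will get drug at inoculation. If the sizes differ in inhibition or killing, I'll send back two answers.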